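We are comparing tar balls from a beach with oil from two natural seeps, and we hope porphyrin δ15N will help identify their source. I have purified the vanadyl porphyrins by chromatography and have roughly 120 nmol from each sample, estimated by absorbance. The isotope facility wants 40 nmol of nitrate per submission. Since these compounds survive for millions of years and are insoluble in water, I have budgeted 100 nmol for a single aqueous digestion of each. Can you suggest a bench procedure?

Start with 10 nmol per digestion, and pay most attention to the base in your oxidant. Your budget implies 10% conversion, but stability and insolubility do not impose that limit. Dried vanadyl octaethylporphine, a close relative of your pigments, gives up nearly all its nitrogen as nitrate in strongly alkaline persulfate alone. If yours behave similarly, 100 nmol would yield 400 nmol of nitrate and use up the material you need for replicates.

1. Make a solution of 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL. These are 0.05 M and 0.5 M. Persulfate breakdown removes around 0.1 M hydroxide, which is the suspected reason that mildly basic recipes perform badly.

2. Measure out pigment equal to one quarter of the nitrate target. Include pure vanadyl octaethylporphine as a control, and collect blanks from the chromatography onward. Use solvent sparingly, as it may dominate the blank.

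3. Irradiate your oil fractions with ultraviolet light for six hours in dichloromethane. The case for omitting this rests on limited work with pure compounds, and petroleum fractions may carry other organic matter. Set aside unexposed duplicates from a tar ball and both seeps.

4. Evaporate all portions fully in combusted vials. Add about 1 mL of reagent, cap firmly, and try an autoclave cycle of 55 minutes at 120°C.

5. Determine nitrate by chemiluminescence. Recovery is (moles of nitrate − moles of blank)/(4 × moles of pigment). If even the control is low, verify the hydroxide strength before changing anything else.

6. Submit well-converted digests for denitrifier analysis, and tell the facility that they are strongly alkaline. The control should agree with its elemental analyzer δ15N to about 0.4‰.

7. Compare the exposed and unexposed duplicates. If their recoveries and isotope values agree, you can process further samples of these oils without the lamp.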